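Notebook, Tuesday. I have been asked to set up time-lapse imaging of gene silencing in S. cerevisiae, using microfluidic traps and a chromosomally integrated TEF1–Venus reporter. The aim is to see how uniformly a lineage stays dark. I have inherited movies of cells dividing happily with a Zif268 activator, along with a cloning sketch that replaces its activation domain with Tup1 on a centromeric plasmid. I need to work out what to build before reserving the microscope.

What catches my eye is that the sketch puts a corepressor on a protein that reads only nine bases. Chance matches number about 2G/4^L for genome size G and site length L, or roughly 90 here, though fewer for a GC-rich site. The activator movies cannot tell me what happens if genes near those sites are silenced. Zif268 fused to Tup1 or the Sin3 C-terminus can give no pickable colonies even at moderate expression, so I might never load a chip. Recruiting Tup1 through the Mig1 C-terminus permits growth but can split the population, which would spoil a uniformity measurement.

I will therefore change the DNA-binding domain to TetR, with its 19-base operator, and proceed as follows.

1. I will fuse TetR, a linker containing an SV40 nuclear localisation signal, and Tup1, in that order. I expect repression of around a hundredfold.
2. I will drive it from the HAC1 promoter, which is enough for a strong target.
3. I will insert four tet operators into the reporter's TEF1 promoter. Since insertions can alter expression, that reporter without repressor will be my baseline.
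4. If anyone needs the zinc finger, I will build it alongside the TetR version. I cannot count on weaker or inducible expression to rescue it.
5. I will transform the actual imaging strain, because tolerance can depend on background. I will reserve the microscope once normal colonies appear, which should take two or three days.
6. I will inspect individual cells. Most should be dark, with perhaps up to a tenth brighter, possibly from plasmid loss. Adding 50 µM tetracycline should restore expression in the whole population.

The growth evidence is slim and off-target silencing is only an inference, so my own plates are the test. I will not assume that longer zinc-finger arrays share the problem.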